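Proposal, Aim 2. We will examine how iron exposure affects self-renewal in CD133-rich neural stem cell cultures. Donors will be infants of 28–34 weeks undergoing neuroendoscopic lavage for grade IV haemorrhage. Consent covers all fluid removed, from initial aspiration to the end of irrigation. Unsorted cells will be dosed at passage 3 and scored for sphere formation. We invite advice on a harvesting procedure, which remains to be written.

Review. "All fluid removed" spans both the emptying of a compartment and its rinsing, and these need not sample the same population. Material that has gathered over days is apt to come out at the start, while later washes add volume with proportionally less of it.

Here the gathered material is probably cells shed by the damaged germinal zone. Whatever the explanation, the limited evidence is that lavage cultures are only about one quarter CD133-positive at passage 3, whereas initial CSF gives around 60%. Growth in stem cell medium does not close the gap. An unspecified harvest could leave you testing iron on largely CD133-negative cells, and reading differences in collection as differences between infants.

The aim should state that cultures come solely from the first, undiluted CSF. The surgeon should attach a 50 mL syringe to the outflow channel and draw gently before irrigation begins. That syringe is labelled, centrifuged by itself at 370 × g for 10 minutes, and plated promptly. Any lavage kept in reserve must have its own flasks, since pooling would probably reduce purity.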